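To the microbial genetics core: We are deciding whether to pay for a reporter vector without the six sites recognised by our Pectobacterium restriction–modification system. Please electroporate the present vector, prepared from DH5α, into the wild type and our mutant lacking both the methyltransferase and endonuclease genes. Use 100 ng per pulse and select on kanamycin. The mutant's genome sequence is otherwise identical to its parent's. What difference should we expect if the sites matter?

Thank you for the request. A stray mutation would be the usual concern, but your sequence covers that.

Our hesitation is that you would remove one route to an outcome and then record only the outcome. Any other route that takes over will make the first seem dispensable. Arabidopsis mutants that pass a silencing RNA poorly between cells can still show its bleaching effect around their veins, probably because it also travels through sap and less affected channels.

Your outcome is the destruction of plasmid. In Pectobacterium, losing the methyltransferase can switch on a silenced nuclease that attacks methylated DNA, including DNA from DH5α. We don't know whether your isolate does this. If so, expect a small difference or none even when the sites matter greatly, and you might reject a useful vector.

Because the deletion may trade one strong barrier for another, please send a mutant with only the endonuclease inactivated. Its transformants per microgram, divided by the wild type's, will estimate what the sites cost you. We would also give your existing mutant plasmid prepared from itself and from the wild type, then repeat with the methyltransferase restored, beside an empty-vector control. If a second barrier is present, it should prefer its own plasmid, and restoration should help only the methylated preparations.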